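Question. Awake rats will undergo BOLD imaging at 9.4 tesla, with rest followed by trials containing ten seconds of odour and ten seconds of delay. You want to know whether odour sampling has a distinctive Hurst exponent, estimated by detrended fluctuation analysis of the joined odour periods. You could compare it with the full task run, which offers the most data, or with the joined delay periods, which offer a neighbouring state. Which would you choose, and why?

Model answer. The first option changes two things together: the state sampled and the way the series is constructed. An estimate of temporal structure can be sensitive to construction, because cutting removes some relationships between samples and joining creates others. Any resulting difference then has two possible sources.

In human task BOLD, splicing brief, phase-locked segments generally lifts the exponent above the intact run's and towards that of segmented rest. It may do so by altering the trial rhythm or narrowing the usable scales. The same rise should be suspected in rats, although species and timing could change it. Against the full run, odour sampling could therefore look unusually persistent even if it were no different from the delay.

I would choose the joined delay periods, since spliced exponents can remain informative when both sides are treated alike. For each region, I would cut ten seconds from every odour onset and every delay onset, and join each set in order. Rest, cut into ten-second pieces and shuffled to the same total length, provides a further reference. Comparing intact and spliced values would reveal any shift in these animals. I would then fit one small-scale range that is straight in all three assembled series, and test odour against delay and segmented rest separately in each region.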